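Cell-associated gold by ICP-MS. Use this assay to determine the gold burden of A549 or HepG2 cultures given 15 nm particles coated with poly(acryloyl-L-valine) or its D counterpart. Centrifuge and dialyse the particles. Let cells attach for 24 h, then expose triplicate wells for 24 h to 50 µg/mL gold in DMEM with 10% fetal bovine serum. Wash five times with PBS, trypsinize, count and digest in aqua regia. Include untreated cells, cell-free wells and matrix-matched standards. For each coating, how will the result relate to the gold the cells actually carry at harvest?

Your two coatings could recruit different serum proteins, and that could change how much gold the cells accumulate. However, any such difference would be a real difference in burden. It would matter if you claimed that cells recognize chirality directly, but it doesn't bias this measurement. Aqua regia dissolves the cores with either coating, and your matrix-matched standards apply equally to both.

Gold carried over from the medium or plastic could inflate the result. If each wash leaves roughly 5% of the liquid, five washes dilute free particles over a millionfold, making them negligible. Particles stuck to the well would have to survive those washes and then come off with trypsin in amounts rivalling 24 hours of cellular accumulation. That is unlikely for these small, polymer-stabilized particles, and your cell-free wells will show the approximate contribution.

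For both L and D coatings, your background-corrected gold divided by the number of cells digested should closely match the average burden at harvest, with no expected bias favouring either form. That burden includes internalized particles and surface-bound ones that withstand washing, so report it as cell-associated gold. You can read an L–D difference as a real difference in what the cells carry.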